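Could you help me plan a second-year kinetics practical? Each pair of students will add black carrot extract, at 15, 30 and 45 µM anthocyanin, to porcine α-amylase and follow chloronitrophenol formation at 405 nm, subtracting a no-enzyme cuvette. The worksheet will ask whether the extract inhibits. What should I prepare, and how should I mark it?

Expect rates at or above the control, although this extract inhibits by calorimetry at 100 µM. An optical artifact may mask inhibition, or the methods' different enzyme and inhibitor concentrations may account for the disagreement. Outcomes vary by laboratory, so have students compare product standard curves with and without your batch.

Beforehand, record single-injection calorimetry traces by adding enzyme to substrate alone, with extract, and with cyanidin-3-glucoside, both at 100 µM anthocyanin. Students should look for reduced starting power and a delayed finish. Give full marks to those who consult these traces before judging the extract.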